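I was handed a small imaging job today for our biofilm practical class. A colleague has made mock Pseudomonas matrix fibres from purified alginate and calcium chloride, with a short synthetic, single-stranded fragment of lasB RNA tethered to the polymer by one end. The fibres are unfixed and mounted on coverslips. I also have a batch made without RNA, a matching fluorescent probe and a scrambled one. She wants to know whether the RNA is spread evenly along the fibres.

Unfixed fibres and a lasB probe make me think about access. In a real Pseudomonas biofilm, matrix transcripts are complexed with extracellular DNA, and I would have to digest a little of that DNA before a probe could bind. These fibres, though, consist of alginate, calcium and tethered RNA. They contain no DNA to cover the target, so a DNase step would have nothing to uncover. I will hybridise directly.

I will use nuclease-free solutions and a buffer that keeps calcium alginate intact, which means avoiding citrate and EDTA. The matching probe goes on both the loaded and the RNA-free fibres, and the scrambled probe goes on a second loaded coverslip. After washing, I will image all three at the same exposure, with a transmitted-light picture to trace each fibre.

Then I will subtract background and plot intensity along the fibres, allowing for differences in thickness. If the controls are dark, I can read smooth profiles as even loading and bright patches as uneven loading.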